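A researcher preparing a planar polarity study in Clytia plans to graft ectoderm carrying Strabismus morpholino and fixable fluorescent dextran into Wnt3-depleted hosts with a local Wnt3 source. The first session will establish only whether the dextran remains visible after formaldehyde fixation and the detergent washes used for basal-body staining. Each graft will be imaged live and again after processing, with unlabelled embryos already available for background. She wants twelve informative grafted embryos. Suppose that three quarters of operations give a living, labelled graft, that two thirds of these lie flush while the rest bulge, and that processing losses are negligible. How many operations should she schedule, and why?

The calculation depends on what makes an embryo informative in this particular session. The only question is whether dextran seen in a living graft can still be seen after formaldehyde and detergent. An embryo therefore counts if it survives, carries label and can be compared with its own earlier image. Three quarters of operations meet that description, and the issue is whether any must be discarded.

The obvious candidates are the bulging grafts. In the eventual polarity experiment, a bulge could distort cell orientation and interrupt contact with the host epithelium, so flush integration would matter. Dextran retention, however, depends on formaldehyde crosslinking the tracer's amines to surrounding proteins inside the labelled cells. That chemistry is the same whether the patch lies flat or stands proud.

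A bulge might look brighter because it is thicker, but each graft serves as its own reference, and the readout is continued visibility above the background of the unlabelled embryos. Those embryos also account for Clytia's native fluorescence and require no further operations. Protruding tissue might seem more likely to be lost during washing, but processing losses are stated to be negligible. Finally, neither the effectiveness of the Strabismus morpholino nor the position of the Wnt3 source affects whether the tracer fixes, so neither removes any embryos from the count.

The usable fraction thus remains three quarters, and twelve divided by three quarters is sixteen. On average, sixteen operations give twelve living, labelled grafts, of which eight are flush and four bulge. Demanding flush grafts would cut the yield to one half and call for twenty-four operations, adding eight delicate manipulations to satisfy a criterion belonging to a later experiment.

Twelve is an expected yield, so the actual number may fall a little either side, which is very unlikely to alter a simple judgement of visibility. She should schedule sixteen operations and process every living, labelled graft, whatever its shape.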